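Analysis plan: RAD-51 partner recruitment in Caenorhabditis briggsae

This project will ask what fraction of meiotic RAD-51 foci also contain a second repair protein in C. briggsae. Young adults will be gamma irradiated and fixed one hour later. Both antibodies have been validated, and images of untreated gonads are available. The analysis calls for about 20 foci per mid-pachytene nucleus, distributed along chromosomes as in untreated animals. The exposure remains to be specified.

**Dose selection.** We will base the exposure on counted foci. Assuming 2 to 2.3 breaks per Gy would suggest 10 Gy or less, but in C. elegans such yields overestimate induced foci about threefold. That species gains around 0.7 foci per Gy, reaching roughly 12 at 10 Gy and 25 at 30 Gy. Our provisional dose is therefore (20 − 5) / 0.7, or about 21 Gy.

**Calibration.** Findings differ among laboratories even for C. elegans, and they may not transfer to C. briggsae. We will test 0, 10, 20, 30 and 45 Gy, with at least six gonads each across two biological replicates. Mid-pachytene foci will be counted in deconvolved stacks with 0.2 micrometer steps, omitting apoptotic nuclei. The interpolated dose will be confirmed in a separate batch.

**Position check.** In C. elegans, enrichment in the outer thirds of chromosomes persists through 30 Gy but disappears by 60 Gy. We will trace axes and compare the outer-third fraction with that of untreated animals.

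**Reporting.** Focus counts will not be presented as break counts.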